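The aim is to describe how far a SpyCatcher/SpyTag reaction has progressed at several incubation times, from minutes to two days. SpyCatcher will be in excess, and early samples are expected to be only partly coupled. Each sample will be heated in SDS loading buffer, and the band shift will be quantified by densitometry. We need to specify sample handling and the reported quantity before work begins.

Handling: Separate reactions will be started longest first, so that all end together. They will receive SDS buffer, spend five minutes at 95 °C and go directly onto a waiting gel. Collecting boiled samples over two days could exaggerate early coupling, since the partners can apparently go on bonding after denaturation.

Reporting: Each value will be one minus the ratio of unshifted tagged protein to an equally loaded unreacted reference. The storage effect is poorly characterized, so delayed samples will count as upper bounds unless that delay has been validated against an aliquot run fresh.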